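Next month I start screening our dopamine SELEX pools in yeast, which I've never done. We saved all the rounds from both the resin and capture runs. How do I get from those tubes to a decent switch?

Start with the capture rounds where dopamine elution first rose, since they favour structural switching and remain diverse. Screen the late resin rounds separately, even if they look inactive overall. They may hold a rare strong switch that capture lost because its fold hides the docking sequence.

Amplify with 40-base homology arms and gap-repair into a GFP reporter's 5′ UTR, with constitutive mCherry for normalisation. Aim for 100,000 transformants. Sort bright cells without dopamine, then dim cells with it, and repeat. Without a sorter, compare a few hundred colonies in plates.

Test about 96 sorted clones per arm, confirm hits by retransformation, then trim, remove upstream AUGs, vary the closing stem, mutagenise and rescreen. Twofold is a good start.

First, check dopamine tolerance on an aptamer-free reporter at 0.1 to 5 mM. Dopamine oxidises, so use fresh stocks, acidic medium and ascorbate, including ascorbate in controls. If nothing responds, check uptake before abandoning the pools.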